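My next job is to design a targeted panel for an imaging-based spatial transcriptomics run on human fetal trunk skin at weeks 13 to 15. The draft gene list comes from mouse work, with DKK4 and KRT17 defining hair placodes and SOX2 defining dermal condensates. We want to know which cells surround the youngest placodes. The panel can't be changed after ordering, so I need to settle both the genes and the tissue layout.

I should define placodes with EDAR, FGF20 and SHH, and plan for an empty DKK4 channel. In uncultured week 14 torso skin, DKK4 is essentially undetectable by RNAscope, and the human placode cluster lacks it in single-nucleus data too. I expect the same at neighboring ages, and I'll check it on this instrument. With the draft panel, I could overlook the very structures we want.

1. I'll revise the other borrowed markers. KRT17 isn't enriched in human placodes, and SOX2 misses the earliest human condensates, so I'll also look for closely packed dermal nuclei beneath EDAR-positive epithelium.

2. I'll divide each specimen on arrival and fix the native portion promptly. That is a precaution, as loss of DKK4 in storage is unproven.

3. The remaining pieces will go on filters in DMEM with 5% fetal bovine serum for about 20 hours at 37°C. Half get 250 ng/mL WNT3A and 500 ng/mL RSPO2, and half get vehicle. Stimulation gives strong signal in week 12 scalp, making it my starting point for trunk skin.

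4. Before ordering, I'll co-stain uncultured sections and explants for DKK4 and EDAR by RNAscope, with a negative control probe. Endpoint RT-PCR can't replace this pilot, because it detects DKK4 even when sections are blank.

5. The spatial run will carry uncultured skin and both explant conditions, since the panel's own probes need validating. Beside them in the figure I'll show E17 mouse back skin stained with a mouse probe.

6. Only uncultured sections will enter the neighborhood analysis. Scalp explants acquire weak DKK4 signal even without added WNT, probably from culture itself, so vehicle pieces can't stand in for native skin.

If stimulated pieces show DKK4 and native EDAR-positive placodes stay at background, I'll report it as below detection for those ages, that site and this platform, and map the neighbors around EDAR.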